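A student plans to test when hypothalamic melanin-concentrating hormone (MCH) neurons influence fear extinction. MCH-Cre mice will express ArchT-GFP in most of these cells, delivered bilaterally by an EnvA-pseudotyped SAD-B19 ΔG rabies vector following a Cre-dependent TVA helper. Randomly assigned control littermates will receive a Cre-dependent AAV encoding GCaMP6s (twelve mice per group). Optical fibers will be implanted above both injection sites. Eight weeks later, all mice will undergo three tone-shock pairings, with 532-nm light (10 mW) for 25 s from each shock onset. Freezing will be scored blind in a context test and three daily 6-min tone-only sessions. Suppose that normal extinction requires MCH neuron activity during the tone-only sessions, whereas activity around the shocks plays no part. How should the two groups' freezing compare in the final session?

The ArchT group should freeze more than the controls in the final session, because its MCH neurons will have been largely killed or impaired by the rabies vector before training begins.

It is tempting to predict equal freezing. Light is delivered only around the shocks, when MCH activity is assumed to be irrelevant, and ArchT inhibition ends shortly after the light does. The neurons should therefore be free to support extinction on later days. That prediction, however, requires them to be healthy eight weeks after infection.

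With this vector, that is very unlikely. Deleting the glycoprotein gene stops SAD-B19 rabies from spreading, but it still replicates and makes viral proteins inside infected cells. Neurons generally remain usable for roughly one to two weeks, after which dysfunction and death become substantial. Eight weeks is far beyond that window, and most MCH neurons are infected on both sides, leaving few to compensate. The controls do not share this damage, because AAV expression of GCaMP6s is usually much better tolerated over that period.

The ArchT mice thus enter the tone-only sessions with what amounts to a chronic MCH lesion. Since extinction requires these neurons during those sessions, their freezing should remain relatively high while that of controls declines. The size of the gap depends on how many functional cells survive, but it would appear even if the laser were never switched on. The student could then wrongly conclude that MCH activity around the shocks governs later extinction.

To test timing, the student should deliver ArchT with a Cre-dependent AAV, use a matched AAV fluorophore control with identical illumination, include an ArchT group without light, and count surviving MCH neurons. Under the stated assumption, illumination around the shocks would then leave final freezing unchanged, whereas illumination during the tone-only sessions would keep it high.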